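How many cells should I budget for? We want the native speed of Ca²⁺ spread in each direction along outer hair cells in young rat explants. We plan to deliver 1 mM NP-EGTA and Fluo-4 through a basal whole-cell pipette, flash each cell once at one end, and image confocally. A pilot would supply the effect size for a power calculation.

Best answer: Cumulative UV damage is the usual concern, but you flash each cell only once. My concern is that your delivery method keeps acting on the cell while you measure. A tool that touches the process under study can shift every group, controls included. Strongly expressed calcium indicators, for example, can make the mouse dentate neurons they monitor more excitable.

Your pipette washes out native buffers and supplies fresh cage, a chelator that probably soaks up approaching Ca²⁺. Spread can slow threefold and look twice as fast toward the apex, so you would be powering the study to detect an artefact.

Run the pilot in intact, unpatched cells. Load NP-EGTA AM and Fluo-4 AM, 20 µM each, with 250 µM sulfinpyrazone for 40 minutes at 37°C. Rinse three times and image immediately. Compare directions within batches at similar amplitudes, and calculate your numbers from that variability.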